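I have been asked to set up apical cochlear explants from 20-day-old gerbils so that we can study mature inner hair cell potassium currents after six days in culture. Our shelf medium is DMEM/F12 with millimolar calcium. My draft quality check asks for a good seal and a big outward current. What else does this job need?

My check would pass regressed cells. In this medium they stay recordable but lose fast BK current by about day 5, leaving a large slow current. On thinner evidence, immature I_K1 can return too.

Millimolar calcium suppresses the resting transducer current that helps maintain BK. I'll buffer to about 40 µM with 2.2 mM HEDTA, which prolongs BK current, though permanence isn't established.

I'll measure near −25 mV at 1.0 ms, hyperpolarise from −64 mV for I_K1, and judge maturity against acute tissue and day 6 untreated cultures.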